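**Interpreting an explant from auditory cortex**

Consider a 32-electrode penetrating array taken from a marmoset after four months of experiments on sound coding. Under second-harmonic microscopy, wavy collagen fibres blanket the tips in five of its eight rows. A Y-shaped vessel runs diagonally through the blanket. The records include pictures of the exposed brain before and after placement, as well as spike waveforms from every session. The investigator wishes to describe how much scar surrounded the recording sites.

A vessel with a recognisable shape offers a way to date the tissue around it. If the same Y appears on the brain before placement, the blanket includes native pia. This membrane can leave with an explanted array, and its collagen is visible just as scar collagen is. Simple coverage therefore overstates fibrosis, whether or not the vessel is subtracted.

To check, project the electrode grid onto the earlier picture, using the later one for orientation. Superimpose a mirror image of the vessel, traced from the tip side. Experience with such matching is sparse, and a single fork may align by chance, so the true position should outperform displaced and rotated ones.

A match raises a second question, which is whether these five rows ever penetrated. Large waveforms, including in the last sessions, favour tips in cortex that picked up pia at removal. Small or absent waveforms are inconclusive.

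The investigator should list matched tissue as pial, reserve "probably fibrotic" for independent signs of new growth, which may coexist with it, and mark the remainder unresolved.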